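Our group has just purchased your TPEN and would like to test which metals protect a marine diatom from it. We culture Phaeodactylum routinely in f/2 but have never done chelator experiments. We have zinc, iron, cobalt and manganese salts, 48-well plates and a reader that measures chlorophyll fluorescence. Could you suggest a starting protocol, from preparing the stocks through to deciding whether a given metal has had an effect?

First find the lowest TPEN dose that inhibits growth by about 80%, then add each metal back at that dose.

- Dissolve TPEN at 10 mM (4.25 mg/mL) in DMSO and store aliquots at −20 °C. Make filter-sterilised 10 mM metal stocks in ultrapure water, preparing iron fresh in 10 mM HCl. Use clean plasticware to limit stray zinc.
- Inoculate exponential cells at about 100,000 per mL in 0.8 mL per well, at your usual light and temperature. Fill the outer wells with water, and keep to one batch of f/2, since its metals and EDTA affect the dose needed.
- Try 0, 0.3, 1, 3, 10, 20 and 50 µM TPEN, with matched DMSO (at most 0.5%) and a solvent-free control.
- For rescue, add each metal at 0.1, 0.5, 1 and 2 times the TPEN concentration, about an hour before the cells. Include solvent alone, TPEN alone, each metal dose alone and cell-free blanks. Use triplicate wells, and check that the iron stock does not shift the pH.
- Resuspend and read at the same time daily for four to five days, at about 440 nm excitation and 680 nm emission with fixed gain.
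- Then, even if nothing has grown, gently pellet the cells, wash into plain f/2 and read for at least four more days. A metal might keep cells alive without letting them grow, which readings during exposure can miss. This may not happen in Phaeodactylum, but better regrowth than in identically washed TPEN-only wells, from similar starting readings, means it preserved the ability to recover.

Calculate growth rates from the slope of log blank-subtracted fluorescence during exponential growth. Call a metal protective if it improves on TPEN alone across three independent cultures, by more than any boost it gives without TPEN. Confirm key results with cell counts, because metal limitation changes fluorescence per cell. If nothing protects during either exposure or recovery, lower the TPEN dose and check the metal-only wells for toxicity.

Protection does not by itself identify which metal the cells lacked. Zinc and cobalt bind TPEN very tightly, so either can rescue near a 1:1 ratio simply by occupying it, whereas manganese binds much more weakly and iron readily precipitates in seawater. To identify the deficiency, follow up in a defined medium such as Aquil, lowering one metal at a time.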